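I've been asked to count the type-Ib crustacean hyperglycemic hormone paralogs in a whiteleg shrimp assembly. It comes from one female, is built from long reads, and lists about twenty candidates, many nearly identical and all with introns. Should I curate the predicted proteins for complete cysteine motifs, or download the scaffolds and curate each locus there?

Near identity suggests recent copying, but copying of what? When a long stretch of DNA multiplies, everything on it multiplies too, and annotation records each passenger as another gene. In this shrimp, an integrated nimavirus of about 280 kb carries just such a hormone gene. Its copies can have introns and perfect motifs, so protein curation would pass them, and I'd credit the shrimp with paralogs that are really one viral gene repeated.

I'll take the scaffolds, because I need to identify the repeated unit before counting. I'll align the candidates' flanks, extend a consensus of any shared sequence to its ends, and search it for viral polymerase and capsid genes. Dividing its total nonoverlapping matched length in the assembly by its own length gives a copy number to compare with my near-identical group. Each gene confirmed to lie inside the virus goes on a separate list, outside the host total.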